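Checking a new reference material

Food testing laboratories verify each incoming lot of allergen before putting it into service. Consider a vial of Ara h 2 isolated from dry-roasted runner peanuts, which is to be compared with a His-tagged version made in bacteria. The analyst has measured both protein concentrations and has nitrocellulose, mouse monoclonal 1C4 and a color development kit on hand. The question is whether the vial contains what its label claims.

Reduce both proteins before electrophoresis. Add one volume of 4× loading buffer (200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue) to three volumes of sample, and hold at 95 °C for 10 minutes.

Analysts often withhold DTT to spare a disulfide-rich fold, particularly when an antibody works in ELISA. With 1C4, that precaution can erase the signal from roasted peanut Ara h 2. The bacterial protein reacts in either state and consequently gives no warning.

Run duplicate gels with 2 µg per lane, staining one with Coomassie and transferring the other. Apply 1C4 at 1:1,000, then alkaline phosphatase anti-mouse antibody at 1:5,000, and develop with BCIP/NBT. A doublet at roughly 16–18 kDa supports the label, and the tagged standard should sit slightly above it. Band darkness does not measure their relative amounts.

This behavior is unexplained and should not be assumed for other antibodies, some of which need intact disulfides. For a new antibody, try both treatments on the natural protein.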